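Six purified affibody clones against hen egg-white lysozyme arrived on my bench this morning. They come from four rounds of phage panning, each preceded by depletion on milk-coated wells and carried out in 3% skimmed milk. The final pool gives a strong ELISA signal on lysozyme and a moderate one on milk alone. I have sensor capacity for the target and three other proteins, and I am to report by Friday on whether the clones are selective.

A quick run against serum albumin could have me calling all six selective even if some bind a milk protein just as well as lysozyme. That protein is α-lactalbumin. Its sequence identity is modest and its net charge is opposite, but it has lysozyme's fold. Depleting on milk and panning in milk do not ensure that its binders have gone. The evidence for such escape is limited and its cause unproven, so only testing these clones will tell me.

I will start by listing the proteins in all the blocking reagents and checking for other relatives by structure and sequence. Then I will compare lysozyme and milk-only wells across the four rounds, because that moderate background might be cross-reactive phage.

My first slot goes to purified bovine α-lactalbumin, and I must write down whether it is calcium-depleted. The second goes to bovine serum albumin, an unrelated protein the library encountered. The third goes to cytochrome c, to check for attraction to positive charge.

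Each clone gets the same series over lysozyme and α-lactalbumin, in twofold steps from about 0.08 to 10 µM, with lower points if it saturates. For the other two proteins, 10 µM alone will do. The unselected parent affibody goes over all four surfaces to show whether binding was acquired.

Friday's table will give Kd(α-lactalbumin)/Kd(lysozyme) per clone, from the same orientation and model. A value near one means the clone does not discriminate. I will mark any Kd over 10 µM as approximate, and call the affinities apparent if the clones oligomerise on densely coated surfaces.

If α-lactalbumin is the only positive control protein and the parent is negative, I will suspect a shared epitope. If unrelated proteins bind, I will suspect stickiness. Should selectivity be inadequate, I will recommend a different blocker, counter-selection with purified α-lactalbumin and a repeat of these measurements.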